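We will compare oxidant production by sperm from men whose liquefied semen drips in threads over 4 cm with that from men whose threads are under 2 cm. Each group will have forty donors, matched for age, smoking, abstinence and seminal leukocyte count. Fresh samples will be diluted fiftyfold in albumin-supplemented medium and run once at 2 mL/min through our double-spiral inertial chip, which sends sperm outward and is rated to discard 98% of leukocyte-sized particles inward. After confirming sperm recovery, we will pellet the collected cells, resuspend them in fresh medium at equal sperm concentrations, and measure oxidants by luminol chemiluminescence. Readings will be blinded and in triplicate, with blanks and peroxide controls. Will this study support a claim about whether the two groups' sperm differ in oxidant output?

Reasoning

Semen that draws threads over 4 cm is elastic as well as viscous, so the groups enter the chip in different fluids. Fiftyfold dilution brings bulk viscosity close to that of the medium, making a large difference in flow resistance unlikely. Elasticity is harder to remove, because long protein polymers still stretch at high shear when dilute. At 2 mL/min in a microchannel, even millisecond relaxation times can generate forces that shift where cells focus. Leukocytes could therefore leave the inner stream and follow the sperm outward, particularly in the long-thread group. The 98% particle rating does not establish performance in that fluid.

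Good sperm recovery would not reveal this failure, and matching leukocyte counts only equalizes the input. Pelleting then removes soluble seminal antioxidants, which disposes of concern about unequal quenching, but leukocytes sediment with the sperm. Adjusting to equal sperm concentrations leaves the contamination ratio unchanged.

That ratio matters because an activated neutrophil can give a hundred to a thousand times the luminol signal of a sperm cell. For illustration, starting with one leukocyte per hundred sperm, 98% removal leaves two per ten thousand, whereas 80% removal leaves twenty. At a thousandfold brightness, total signals would be 1.2 and 3 times the sperm signal, a 2.5-fold difference between identical sperm. Blinding, triplicates and peroxide controls would not expose it. Centrifugation can also stimulate oxidant production, but both groups receive the same spin, so it is a lesser concern.

As designed, the study would not support a claim about the sperm themselves. Unequal leukocyte carryover is a credible risk tied directly to the grouping variable, although its size at this dilution is uncertain. Deplete both groups' collected fractions with anti-CD45 beads, then verify each final suspension by challenging an aliquot with fMLP, which triggers an oxidant burst in leukocytes but not sperm. A difference that persists in unresponsive preparations could reasonably be attributed to sperm.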